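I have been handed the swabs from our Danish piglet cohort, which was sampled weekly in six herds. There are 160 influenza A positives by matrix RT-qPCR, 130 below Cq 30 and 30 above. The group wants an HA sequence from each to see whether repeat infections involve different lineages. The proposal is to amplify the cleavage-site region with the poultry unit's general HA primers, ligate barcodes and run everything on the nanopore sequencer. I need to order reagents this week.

First I must replace that general pair with a pool containing one pair per local swine lineage. Primers validated mainly on bird viruses can miss most European pig swabs, even strong ones, probably through mismatches. I might get sequence from only one in seven. Nanopore depth cannot recover a product that never amplified, and another highly degenerate universal pair would still be a compromise across very different genes.

I will align recent regional sequences separately for avian-like H1, human-like H1, pandemic H1 and H3. Each gets a pair spanning 180–230 bases across the cleavage site, with few degenerate positions and closely matched 3′ ends. Any primer that fits its lineage poorly gets moved.

The pairs go into a one-step RT-PCR at 0.2 µM per primer. Subject to our enzyme's requirements, I will start with 48°C for 30 minutes and 94°C for 2 minutes, run 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds, and finish at 68°C for 2 minutes. Then I will gel-purify, barcode, sequence and compare with lineage references, making sure the cleanups and read filters retain short fragments.

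For ordering, I will assume nine successes in ten below Cq 30 and one in six above. That is 130 × 0.9 + 30/6, or roughly 120 sequences. Those rates are thinly supported, so I will revise them after a pilot covering every lineage. If a strong swab fails HA but amplifies another segment, I will examine primer fit before repeating it.

Wherever a label would satisfy the group, lineage-specific multiplex RT-qPCR should go first, since it handles weak and mixed samples well. Mismatches can defeat it too, so I will sequence its dropouts, update the assay and check that both methods agree on a subset. Fine clade assignment will need longer sequences.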